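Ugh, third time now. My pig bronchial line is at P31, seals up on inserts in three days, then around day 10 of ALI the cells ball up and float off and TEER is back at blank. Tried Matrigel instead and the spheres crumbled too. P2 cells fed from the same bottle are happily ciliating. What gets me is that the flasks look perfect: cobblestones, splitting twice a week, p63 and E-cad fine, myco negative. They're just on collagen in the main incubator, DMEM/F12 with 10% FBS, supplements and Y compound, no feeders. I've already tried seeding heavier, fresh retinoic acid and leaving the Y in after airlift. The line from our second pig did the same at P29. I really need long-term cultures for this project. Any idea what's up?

My first suspect is the oxygen in your main incubator. After about 30 feeder-free passages in room air, pig airway cells can keep their cobblestones, p63 and E-cadherin yet fall apart on differentiation. Two pigs failing, crumbling spheres and healthy P2 controls all point to culture history, so further ALI tweaks, even low oxygen, are unlikely to help.

1. Restart from fresh tissue or your earliest vials, and bank heavily at P1 to P3.
2. Borrow a tri-gas incubator and expand at 2% oxygen from the start, keeping your collagen and medium with 10 µM Y-27632. The mechanism and best oxygen level are uncertain, so keep a sister flask in the main incubator for comparison.
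3. Differentiate in room air and leave Y in after airlift, as late-passage monolayers tend to develop gaps without it.
4. Test ALI every five passages and work below the last passage that ciliates. Expect fewer cilia than at P2.

Meanwhile, put any intermediate freezes, say P10 and P20, on inserts beside P2. Two weeks should show which survive, and four which ciliate. Karyotype any you keep, as chromosome changes could also be involved.

If you need a long-term supply, repeatedly thawing an early bank is safest. If you need continuous passaging and low oxygen is unavailable or isn't enough, expand on irradiated or mitomycin-treated 3T3-J2 feeders in F medium with 5 to 10 µM Y-27632. Failing that, try BMI1 or TERT in early cells, then recheck ciliation.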